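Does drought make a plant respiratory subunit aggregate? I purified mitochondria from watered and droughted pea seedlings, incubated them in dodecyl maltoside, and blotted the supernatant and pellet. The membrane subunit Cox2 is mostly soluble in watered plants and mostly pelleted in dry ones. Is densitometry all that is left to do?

You need one more comparison first. So far you know that drought makes Cox2 harder to extract. Gentle detergent can leave a membrane protein in material that sediments but breaks up easily, and good solubility in watered plants does not tell you what the drought pellet contains.

Make new extracts at about 1 mg/mL and split each before centrifuging. Leave one half alone and sonicate the other in its detergent, trying eight 5-second pulses on ice. Spin both at 20,000 × g for 20 minutes at 4°C. Dissolve the washed pellets in their original volume of buffered 8 M urea with 1% SDS, load equal volumes, and work out pellet/(pellet + supernatant).

If the drought effect persists after sonication, aggregation is a fair interpretation. If it vanishes while a known aggregating protein stays down, report insolubility that is sensitive to sonication, without assuming normal folding. Evidence for this effect is narrow, so validate your settings in pea by also confirming that VDAC and a soluble matrix protein reach the supernatant.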